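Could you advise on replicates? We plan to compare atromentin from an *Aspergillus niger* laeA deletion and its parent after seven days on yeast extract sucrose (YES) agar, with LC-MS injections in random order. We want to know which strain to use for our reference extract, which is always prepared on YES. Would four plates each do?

Instrument drift is the usual concern, but your random order keeps it from systematically favouring either strain.

You are comparing a mutant in one generous condition, where a requirement can go unseen because nothing makes it limiting. Indeed, YES bypasses the need for LaeA in making atromentin, whereas Czapek yeast autolysate (CYA) agar reveals it. That misleads anyone who draws conclusions about regulation. You, however, want the better supplier on the very medium you will use, and atromentin made through a bypass is just as useful.

So stay with YES alone. Start with four independently inoculated plates per strain, pool three plugs from each, and count each plate as one replicate. Choose on mean peak area, adding plates if the scatter obscures a difference you would care about.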